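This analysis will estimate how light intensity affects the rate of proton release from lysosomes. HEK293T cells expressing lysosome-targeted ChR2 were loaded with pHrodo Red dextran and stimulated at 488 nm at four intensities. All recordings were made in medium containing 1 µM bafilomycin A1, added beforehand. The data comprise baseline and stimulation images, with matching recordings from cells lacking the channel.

We will interpret channel-dependent dimming as alkalinisation through proton release. ChR2 has the opposite net effect when V-ATPase is running, but bafilomycin blocks that pump in every recording here, so the ordinary leak interpretation applies.

For each cell, we will subtract background, divide by mean prestimulation fluorescence, and fit the initial slope. We will subtract the slope of channel-free cells at the same intensity to account for bleaching and drug-induced drift. Corrected slopes will be plotted against intensity and reported as relative fluorescence per second, since no pH calibration is available.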